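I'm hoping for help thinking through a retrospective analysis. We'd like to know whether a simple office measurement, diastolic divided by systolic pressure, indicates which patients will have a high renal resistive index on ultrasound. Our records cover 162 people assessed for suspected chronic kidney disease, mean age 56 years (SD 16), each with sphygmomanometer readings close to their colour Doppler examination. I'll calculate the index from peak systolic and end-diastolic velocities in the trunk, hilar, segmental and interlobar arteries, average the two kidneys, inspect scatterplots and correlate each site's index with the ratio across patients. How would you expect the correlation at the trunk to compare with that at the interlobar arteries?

Let's write the two quantities side by side. The resistive index is one minus end-diastolic over peak systolic velocity, and our predictor is diastolic over systolic pressure. Pressure drives flow, so a relatively wider pulse pressure lowers the ratio and raises the index. We therefore expect a negative correlation.

Now we move from trunk to interlobar arteries. Velocities fall considerably, but the index is a ratio and usually falls only slightly. All four sites share the same pressure waveform upstream and the same vascular bed downstream, so patients should keep roughly the same ranking. A uniform downward shift does not change a correlation.

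Could age manufacture the relationship? With an SD of 16 years, it will certainly contribute. However, age acts largely by stiffening arteries and widening pulse pressure, which is the very thing our ratio captures. Adjustment may shrink the correlation, but should not abolish it. To distort our comparison, age would also have to affect the two sites quite differently, which is unlikely within the same kidneys.

Significant renal artery stenosis could separate the sites by damping the distal waveform, but a few cases should appear as scatterplot outliers without changing the overall pattern.

So we expect negative correlations of similar strength at the trunk and interlobar arteries, as a rough estimate around −0.5 to −0.7, with slightly lower index values distally. We should compare them using a test for dependent correlations, then check whether the ratio improves prediction of a high index beyond age alone.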